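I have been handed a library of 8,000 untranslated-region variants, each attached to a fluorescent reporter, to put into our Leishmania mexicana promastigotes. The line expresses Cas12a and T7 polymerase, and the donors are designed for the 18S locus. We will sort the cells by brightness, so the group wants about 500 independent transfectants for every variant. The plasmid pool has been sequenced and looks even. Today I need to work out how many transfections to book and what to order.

I need four million transfectants. Our homemade Tb-BSF would be roughly 20-fold less efficient than Lonza's Basic Parasite Nucleofector kit, even on the same program, so I'll order the kit. Combined with Cas12a cutting, it should give about 1%, which means four dense cuvettes. Each kit cuvette gets 10⁸ cells in 100 µL of reagent, plus 20 µL containing 10 µg each of linearized donor and 18S crRNA template. I'll pulse once with X-001 on the Nucleofector 2b. That rate rests on one laboratory's experience, so I'll order eight and check one by limiting dilution first.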